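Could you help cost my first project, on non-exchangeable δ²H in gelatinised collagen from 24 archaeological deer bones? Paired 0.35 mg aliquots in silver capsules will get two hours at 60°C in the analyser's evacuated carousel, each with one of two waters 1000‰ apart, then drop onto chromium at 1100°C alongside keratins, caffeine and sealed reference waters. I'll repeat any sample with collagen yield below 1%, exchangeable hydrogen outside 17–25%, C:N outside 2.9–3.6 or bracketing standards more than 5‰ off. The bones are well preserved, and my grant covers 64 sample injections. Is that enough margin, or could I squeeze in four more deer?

Your 24 deer need 48 injections, leaving eight repeat pairs, while 28 deer would leave four, assuming standards are charged separately. Four would probably cover scattered failures. Yield and C:N should rarely fail in well-preserved bone, and both can be known before you spend a hydrogen injection. A bad standard bracket costs more, perhaps several samples at once.

The exchangeable hydrogen window is the rule that could fail across the whole set. With waters 1000‰ apart, 20% exchange separates a pair by about 200‰, so a measurement error of 3‰ per aliquot moves the calculated fraction by only about 0.4 percentage points. Random noise is therefore little threat. However, roughly 21% of collagen's hydrogen is exchangeable in principle, so you must reach about four-fifths of it to clear 17%. Two hours of vapour at 60°C may not do that, because hydrogen-bonded backbone sites in dried gelatin can exchange slowly. Reaching 70% would give about 15%, failing perfectly good collagen, and an identical repeat would fail again.

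I can't say that your system will fall short, but the margin is narrow enough to be a real budget risk. Retained water could push the other way, with each 1% by weight adding more than a percentage point. Your standards would not settle this, since keratin exchanges and dries differently, while caffeine and sealed waters do not test exchange. Repeating everything would take 96 injections and fix nothing.

Budget for 24 for now, and run three of them first as a six-injection pilot that counts towards the total if it passes. If their fractions cluster near or outside a limit, hold off on repeats and agree with the lab on revised equilibration conditions or a window suited to this method. If they sit comfortably inside, carry on, and add the four extra deer at the end if eight injections remain.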